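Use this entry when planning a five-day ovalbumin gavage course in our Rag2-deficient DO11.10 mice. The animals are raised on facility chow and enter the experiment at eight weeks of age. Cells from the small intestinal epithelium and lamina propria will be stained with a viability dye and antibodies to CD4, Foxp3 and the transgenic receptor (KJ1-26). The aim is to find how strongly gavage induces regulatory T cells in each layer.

Compare each gut layer with the same layer from mice that eat the same chow and receive no ovalbumin.

1. **Check untreated animals first.** Measure the Foxp3+ percentage among live CD4+ KJ1-26+ cells in both layers and the spleen. This line has no thymic Tregs and few splenic ones, but its gut percentage can top that of wild-type mice without antigen. Labs differ in what they find, so we need our own values.
2. **Gavage control littermates with vehicle.** Their intestines show what would be there anyway. Spleen and mesenteric nodes are poor substitutes.
3. **Count cells as well.** A large percentage can represent a small population.
4. **If you need less background, start both groups on purified casein diet before weaning.** This reduces the background in small intestinal lamina propria, though some remains. An effect in the epithelium isn't established.
5. **Subtract the control mean from the ovalbumin mean, layer by layer.** The raw value in dosed mice includes any existing Tregs, so enter the difference as your result.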